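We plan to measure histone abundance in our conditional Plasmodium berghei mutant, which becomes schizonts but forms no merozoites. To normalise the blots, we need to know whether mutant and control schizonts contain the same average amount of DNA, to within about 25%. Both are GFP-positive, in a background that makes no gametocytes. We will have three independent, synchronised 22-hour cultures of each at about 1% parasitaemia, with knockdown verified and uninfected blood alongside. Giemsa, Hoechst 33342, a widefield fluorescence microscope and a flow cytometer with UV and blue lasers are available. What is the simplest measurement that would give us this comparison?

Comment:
We need average DNA per parasite, and counting nuclei on Giemsa smears would only give us that if every nucleus held one genome. A mutant that makes no merozoites might replicate its DNA without separating it neatly, so total Hoechst fluorescence is the closer measure. Widefield imaging would involve hunting for cells at 1% parasitaemia and integrating through overlapping nuclei, whereas the cytometer collects light from each whole cell and can find thousands by their GFP in minutes.

Would that signal follow DNA fairly in both lines? Hoechst favours AT-rich sequence, but the two genomes have the same composition. Chromatin packing and dye entry might differ somewhat, yet with a permeant dye and identical staining we would expect those effects to fall well inside 25%. The range from one genome to a few dozen also fits comfortably on the detector.

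We should also ask what else lands in the gate. Gametocytes would ordinarily add GFP-positive cells with little DNA, but this background makes none. Leukocytes and red cells carrying nuclear remnants lack GFP, and our uninfected blood shows where they sit. Multiply infected cells should be too uncommon at this parasitaemia to move the comparison much.

The most tempting worry is that mature controls will burst while mutants stay intact, leaving us to compare immature controls with fully replicated mutants. However, P. berghei schizonts generally do not rupture spontaneously in culture, so at 22 hours both lines should have accumulated at the end of development. The few merozoites released by handling are much smaller than infected red cells and fall outside an ordinary scatter gate. We see no reason to add an egress inhibitor or a purification.

We will stain an aliquot of each culture with Hoechst 33342, record its UV-excited pulse area in single GFP-positive red cells, and compare the arithmetic means across the three cultures per line. We are confident that this is accurate enough for normalising the blots.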